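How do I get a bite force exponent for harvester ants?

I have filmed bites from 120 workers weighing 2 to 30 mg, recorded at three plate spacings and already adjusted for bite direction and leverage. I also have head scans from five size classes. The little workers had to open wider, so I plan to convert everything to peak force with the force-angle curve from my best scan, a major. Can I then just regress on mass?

Best answer: First estimate the optimal angle for each size class. It can shift with size, so your wide-gaping small workers may be nearer their peak than the majors. One shared curve would then flatten a slope that should steepen.

Build a force-angle model from each class's anatomy, and fit the angle of optimal fibre length to that class's bites. Regress those angles on mass, pooling only if the data support it. Scale each curve to a maximum of one, divide each force by its curve's value at the filmed angle, and refit. Evidence for the shift comes from one species, so test its direction in yours.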